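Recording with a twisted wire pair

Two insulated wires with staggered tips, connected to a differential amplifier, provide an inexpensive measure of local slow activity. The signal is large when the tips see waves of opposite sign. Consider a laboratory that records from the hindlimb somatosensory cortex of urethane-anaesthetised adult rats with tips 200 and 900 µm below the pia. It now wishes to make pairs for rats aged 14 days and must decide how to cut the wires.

The pair needs a wider stagger, with tips at approximately 200 and 1,500–1,600 µm. In two-week-old rats, delta polarity changes gradually around 750–900 µm, in layers IV–V, and the greatest negativity lies in layer VI. The adult design, built around a reversal near 400 µm and a layer V maximum, would leave the lower tip in an almost silent zone. A scaled-down pair could have both tips in positive territory, so subtraction would cancel part of the signal.

Cortical size is a poor guide because the layers have nearly reached their mature thickness. What has yet to develop is the strong middle-layer synaptic input that lifts the reversal towards the surface.

The suggested depths are anatomical estimates resting on limited evidence. Before cutting a batch, map several pups with a linear probe, referenced to a neck wire, since a nearby reference distorts the profile. Plot mean squared voltage at 0.5–3 Hz against depth, and choose sites with opposite signs well clear of the trough. Even correctly placed pairs will give much smaller signals than in adults.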